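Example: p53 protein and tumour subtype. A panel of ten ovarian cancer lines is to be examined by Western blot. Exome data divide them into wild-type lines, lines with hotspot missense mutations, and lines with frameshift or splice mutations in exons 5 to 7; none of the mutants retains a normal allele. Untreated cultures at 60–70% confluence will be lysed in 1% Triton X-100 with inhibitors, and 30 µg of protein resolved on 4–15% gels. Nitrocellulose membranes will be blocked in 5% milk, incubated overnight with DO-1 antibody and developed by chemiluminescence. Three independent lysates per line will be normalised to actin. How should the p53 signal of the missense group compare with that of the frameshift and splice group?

Let's work out what each group has in the cell before we lyse it. Normal p53 stays scarce because it induces MDM2, which marks it for destruction. Hotspot missense mutants cannot drive that loop, and with no normal allele left, they typically accumulate to high levels. Frameshifts and most splice defects in exons 5 to 7 create stop codons well upstream of the last exon junction, so nonsense-mediated decay removes much of the message.

Now we ask whether a method suited to soluble, full-length protein treats both groups fairly. It first needs the epitope. DO-1 binds around residues 20 to 25, upstream of all these mutations, so it can see both missense proteins and truncated products. A blank lane therefore means little protein. The same reasoning allows an exception: an in-frame splice product or a transcript escaping decay could give a visible, usually shorter band. That may happen in an individual line, but is unlikely to erase the group difference.

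The method also needs the protein to dissolve. Triton can leave chromatin-bound or aggregated p53 in the pellet, and some missense mutants do aggregate. But we would have to lose nearly all of a greatly enlarged pool to close the gap, and mutant p53 is generally readily extracted with nonionic detergent. At most we should expect some understatement of the difference.

So we expect the missense group to give much more p53 relative to actin, with strong bands near 53 kDa, while the frameshift and splice group gives little or none, perhaps with faint shorter bands. Untreated wild-type lines should generally be weak too, so a faint lane alone cannot separate them from truncating mutants. We should use unsaturated exposures and avoid quoting a precise fold change if the low group is at background.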